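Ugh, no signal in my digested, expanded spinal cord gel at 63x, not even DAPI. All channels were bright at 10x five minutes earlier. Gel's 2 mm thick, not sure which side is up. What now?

Most likely the tissue is beyond the reach of your objective. Many 63x lenses have a working distance of only 0.15 to 0.3 mm, so if the tissue is on the upper face of a 2 mm gel, you are focusing through blank gel. A 10x reaches several millimetres, and losing DAPI along with everything else points to focus rather than labelling.

1. Go back to 10x and confirm the signal. Focus on the coverslip surface, using dust or the gel's bottom edge, then on the nearest nuclei, and compare the z readings. A gap of more than a couple of hundred microns is your answer.
2. If the tissue is on top, flip the gel. Slide a large coverslip underneath, cover it with a second one and invert the pair. Place it tissue side towards the lens on a no. 1.5 coverslip or glass-bottom dish.
3. If the tissue is already facing the glass, the gel may be floating or may have slid away. Wick off the water and remount on poly-L-lysine coated glass (0.1% for about 20 minutes, rinsed and dried). Keep the chamber humid so the gel doesn't shrink.
4. Centre a bright patch of grey matter at 10x, switch to 63x and approach slowly in DAPI with the pinhole open. Stop if the coverslip starts to lift. Use water immersion if you can, since oil loses signal quickly with depth.
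5. If the tissue is close to the glass and still invisible, try an ordinary stained slide at 63x to check the immersion, light path and settings.

If blank gel covers both faces, shave some off with a razor or use a long working distance 20x to 40x water lens, ideally a dipping one on an upright microscope. Next time, gel the section flat against the glass with spacers close to its thickness, and cut an asymmetric corner so you can tell which side is up.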